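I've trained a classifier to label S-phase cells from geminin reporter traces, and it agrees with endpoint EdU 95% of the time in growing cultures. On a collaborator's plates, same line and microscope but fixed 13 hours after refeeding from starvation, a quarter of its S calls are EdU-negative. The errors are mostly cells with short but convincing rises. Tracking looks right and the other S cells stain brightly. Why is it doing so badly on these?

My best bet is that those cells have switched off APC/C-Cdh1 but aren't yet detectably replicating. The geminin reporter reads APC/C inactivation, which nearly coincides with S entry in growing cultures, so your classifier learned to equate them. In the first cycle after starvation, EdU can trail the rise by roughly an hour, though the lag may differ in your line. Fixing at 13 hours also catches the front of the entry wave, when many positive cells are still in that gap.

I'd consider three explanations:

1. The lag between reporter rise and replication is longer after starvation. If so, cells will need a longer rise before becoming EdU-positive. Delay S calls by the measured lag, for that first cycle only, or retrain with refed cells and add a class for reporter-positive cells that aren't yet replicating.

2. The lag is unchanged, but you have many more borderline cells. Recent rises are rare in growing cultures, so 95% overall agreement could hide poor performance on them. Recalibrate for this population and label the shortest rises as uncertain.

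3. Some rises are abortive. APC/C can come back on before replication begins, and a trace cut short by fixation looks like real entry. Longer movies would show these rises collapsing, and requiring a sustained rise would exclude them.

The quickest test uses data you already have. For both datasets, plot the EdU-positive fraction against time from reporter onset to fixation, using the same onset detector and 20 to 30 minute bins. Overlapping curves mean the difference is sampling, a later curve after refeeding gives you the extra lag, and a lower plateau suggests abortive rises or arrest. Check integrated DAPI too, where I'd expect the errors to sit at 2N. Bright staining in the other cells makes an EdU failure unlikely, but confirm that the pulse ran right up to fixation, since cells entering S after a washout would be missed.

For the next run, ask for plates fixed at 13, 16 and 19 hours, each after a 15 to 30 minute pulse. If you need exact S onset in live cells, add a PIP degron reporter or tagged PCNA, which follow replication more directly.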